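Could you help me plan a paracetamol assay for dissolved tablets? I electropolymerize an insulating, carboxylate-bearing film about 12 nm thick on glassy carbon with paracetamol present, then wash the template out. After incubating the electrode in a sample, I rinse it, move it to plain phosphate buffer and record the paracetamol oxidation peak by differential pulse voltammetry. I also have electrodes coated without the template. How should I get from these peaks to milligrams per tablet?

An ordinary calibration will do. Films this thin cause trouble when binding is inferred from the drop in a dissolved probe's current, because the extracted film may no longer hinder that probe. You are measuring the oxidation of the captured paracetamol itself, in plain buffer. Your signal does not depend on blocking a probe, so there is no reason to introduce ferricyanide.

1. Scan each washed electrode in buffer to confirm that no paracetamol peak remains. Leftover template would inflate your results.
2. Incubate separate electrodes in a mid-range standard for increasing times. Choose a time on the plateau, and keep it and the stirring rate fixed.
3. Use the same rinse volume and delay before every scan, since captured drug can leak out.
4. Measure a blank and at least five standards in triplicate. Use fresh films unless you have validated reuse, and take the first scan after incubation, because scanning consumes the drug.
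5. Subtract the baseline and fit peak height as i = a + bC over the linear range, where C is in mg/L. Expect the curve to flatten as the sites fill.
6. Repeat the standards on your template-free electrodes to see how much uptake is nonspecific.
7. Weigh and powder several tablets. Dissolve a weighed portion in a known volume, filter it and dilute it into range with the buffer used for the standards.
8. Measure this solution in the same way and calculate C = (i − a)/b. Multiply by the dilution factor and the original volume in litres, then by the mean tablet mass divided by the portion mass. This gives milligrams per tablet.
9. Check spike recovery and test the other ingredients for overlapping peaks. If the tablet matrix changes the slope, use standard additions. Report the mean and the spread across independently prepared electrodes.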